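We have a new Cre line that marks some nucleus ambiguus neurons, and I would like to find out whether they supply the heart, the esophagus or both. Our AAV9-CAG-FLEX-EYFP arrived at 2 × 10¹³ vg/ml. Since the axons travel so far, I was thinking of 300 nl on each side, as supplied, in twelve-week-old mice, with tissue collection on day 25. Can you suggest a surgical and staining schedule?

The biggest change is to inject much less virus. Mice given AAV in the ventrolateral medulla can reportedly do well at first and then deteriorate suddenly at two to three weeks, ahead of your collection date. Your plan delivers 6 × 10⁹ vg per side, twenty times an amount that can label cardiac axons.

On surgery day, combine 1 µl of vector with 9 µl of ice-cold sterile PBS for 2 × 10¹² vg/ml. Target three rostrocaudal levels of the right ambiguus at 300 µm intervals. Give each 50 nl, or 1 × 10⁸ vg, and wait five minutes before retracting.

Begin with a few animals, since tolerance may vary by preparation and this dose is only a starting point. Decide humane endpoints beforehand and track weight, breathing and activity daily until day 25. Late decline means going lower.

After perfusion, immunostain sections for EYFP and PGP9.5, then apply 0.1% Sudan Black. Check that the dorsal motor vagal nucleus is unlabeled. Run Chat-Cre mice at the same dose to confirm sensitivity in both organs before calling either projection absent.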